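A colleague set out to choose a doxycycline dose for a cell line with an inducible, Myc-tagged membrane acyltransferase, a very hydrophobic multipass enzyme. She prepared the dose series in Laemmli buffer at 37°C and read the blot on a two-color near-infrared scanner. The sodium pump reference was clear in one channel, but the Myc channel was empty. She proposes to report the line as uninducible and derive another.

That report would be premature. Every dose shared the 37°C treatment, which can hide a very hydrophobic protein while sparing another multipass protein such as the pump. Fluorescence detection cannot recover material lost during preparation. She should digest fresh induced and uninduced pellets with DNase I, add room-temperature Laemmli buffer, and split each lysate between room temperature and 37°C for 45 minutes. She should then blot equal amounts beside matching untagged controls. This remedy has limited evidence behind it, but expression stays unconfirmed until she has tried it.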